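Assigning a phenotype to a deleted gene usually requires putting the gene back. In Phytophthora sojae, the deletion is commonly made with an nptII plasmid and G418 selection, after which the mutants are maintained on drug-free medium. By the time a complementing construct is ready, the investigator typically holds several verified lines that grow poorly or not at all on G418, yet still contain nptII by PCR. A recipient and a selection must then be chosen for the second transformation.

Ruling out G418 because of the PCR result confuses carrying a gene with expressing it. Once resident nptII is fully silent, a fresh copy still confers resistance and background is negligible. Partly silent recipients, however, produce many false positives.

A recipient must therefore pass three tests. It must show no growth on 50 μg/ml G418 beside wild-type and resistant controls. Its nptII transcript must be undetectable by RT-PCR, controlled with actin and a resistant line. Its protoplasts, given no plasmid, must regenerate well without drug but yield no colonies on G418. The supporting evidence is limited, so test every recipient.

Introduce fresh nptII with a complementing construct bearing synonymous changes at the original guide sites, and select at the same concentration. Provided the no-plasmid control stays clean, purify colonies through single zoospores and genotype them, allowing for more than half to lack the intended replacement. Confirm expression against wild type at the relevant stage.

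Use another selection, such as oxathiapiprolin, if background persists or nptII itself replaced the gene.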